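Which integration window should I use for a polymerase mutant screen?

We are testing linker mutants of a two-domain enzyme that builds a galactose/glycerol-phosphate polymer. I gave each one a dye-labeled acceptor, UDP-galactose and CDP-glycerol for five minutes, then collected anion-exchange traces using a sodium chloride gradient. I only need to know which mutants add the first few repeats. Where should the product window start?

No window will reliably capture those products, so score them on a polyacrylamide gel. Although every repeat adds charge, its galactose shifts a short acceptor earlier while its glycerol-phosphate shifts it later. Five or more repeats can leave the peak nearly in place. Slow mutants, and those that release the chain after each addition, will look inactive, and flattening the gradient may not rescue them.

1. Make sure a 25% gel separates known short products from your acceptor, since it may not distinguish single repeats. Generate these standards by alternating single-transfer reactions with mutants having just one active transferase domain. Remove the enzyme by filtration after each reaction.
2. Use 50–250 µM acceptor, 5 mM of each donor and 25–50 nM enzyme as starting conditions, then tune them with a wild-type time course. Low enzyme limits chains started without acceptor.
3. Add controls lacking enzyme, lacking acceptor, containing wild type, and containing each donor alone.
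4. Dilute quenched reactions with an equal volume of 2 M sucrose and run the 25% gel. Give unreacted acceptor a lane every time.
5. Photograph the dye's fluorescence if you can, and follow with Alcian blue and silver. Staining is the demonstrated approach but can overlook tiny chains. Fluorescence should help catch those and show which material is tagged.
6. Look for an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls. That is your positive result. Assign bands against controls, because dye and charge affect migration.
7. Recheck uncertain mutants by HPLC with only the next required donor. Galactose gives an earlier peak and glycerol-phosphate a later one, demonstrating one transfer but not polymerization. You can also look for late polymer after overnight incubation with a hundredfold donor excess.

This behavior is documented for one polymer family on CarboPac PA100, so test other systems with standards. It does not affect glycerol-phosphate homopolymers, which elute progressively later as they grow.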